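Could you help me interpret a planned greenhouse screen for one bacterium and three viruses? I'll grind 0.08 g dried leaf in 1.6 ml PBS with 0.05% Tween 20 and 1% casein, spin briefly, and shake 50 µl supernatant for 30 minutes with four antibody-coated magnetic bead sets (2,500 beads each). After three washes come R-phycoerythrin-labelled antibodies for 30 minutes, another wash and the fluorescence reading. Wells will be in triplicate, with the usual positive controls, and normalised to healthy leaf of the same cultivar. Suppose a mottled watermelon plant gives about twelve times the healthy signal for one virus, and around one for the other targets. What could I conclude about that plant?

Let's start with what could produce a twelvefold signal without virus. We have crude extract at 50 mg of dried leaf per ml, containing pigments, phenolics and proteins that could fluoresce or make beads sticky. But casein and Tween limit sticking, three washes remove the extract before the label arrives, and healthy leaf of the same cultivar accounts for ordinary background. A mottled leaf could differ chemically, so we look at the other three bead sets in the same well. General stickiness or fluorescence should lift them too, and they stay around one.

Could the extract hide something instead? Suppression could conceal a weak signal, but the strong response shows that capture and detection work in this very sample, while the positive controls show that the other reagents are active. Hiding an abundant second pathogen would take strong, selective inhibition, which we have no reason to expect.

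We should also ask whether the antibodies recognise a close relative of the target virus. That depends on their established specificity, and it would affect the exact name we give the virus rather than the evidence for infection.

So we can call this plant positive for that virus, most likely a real infection, with the other two viruses and the bacterium not detected in the sampled leaf. The mottling fits, although the assay alone doesn't prove its cause. Twelvefold describes signal over background rather than virus concentration, and the negatives leave room for infection below the detection limit or elsewhere in the plant.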